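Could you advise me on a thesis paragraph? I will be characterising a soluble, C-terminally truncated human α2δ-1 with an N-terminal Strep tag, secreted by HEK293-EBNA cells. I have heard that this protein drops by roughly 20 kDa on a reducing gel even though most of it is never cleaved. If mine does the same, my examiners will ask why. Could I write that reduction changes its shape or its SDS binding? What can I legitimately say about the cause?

Write that the cause of the faster migration is unknown, and reserve your firm statement for what you can exclude. Neither shape nor SDS binding is an established explanation. Loss of δ is ruled out when the reduced main species keeps its C-terminus and its mass, as this protein does.

Show both for your own batch, since a shift of the expected size proves nothing about processing. Your Strep tag stays on the large chain either way, so use an antibody against δ. Blot equally heated samples with and without DTT from a gel that holds 10–25 kDa products. Then leave two aliquots in PBS overnight at 4 °C, one with 10 mM DTT, desalt them, and compare them by linear-mode MALDI-TOF in sinapinic acid. A cleaved protein would lose about 11 kDa plus any glycans on δ.

If the results are as expected, use this wording: "The main species migrated faster after reduction but retained δ and its intact mass, indicating that it was predominantly uncleaved. The cause of the mobility change is unknown."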